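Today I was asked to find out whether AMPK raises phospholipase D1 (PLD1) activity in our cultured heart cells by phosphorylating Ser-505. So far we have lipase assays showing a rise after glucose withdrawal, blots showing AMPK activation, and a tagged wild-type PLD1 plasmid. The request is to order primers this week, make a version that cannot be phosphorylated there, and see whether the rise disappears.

Each lipase reading will be the sum of the cells' own enzyme and whatever my construct contributes. A construct can only contribute a rise if it works, so a dead mutant would give exactly the answer we hope for.

My reflex would be alanine, but S505A reportedly has no basal activity. Glutamine, though bulkier, blocks phosphorylation and preserves that activity, so I will order S505Q. At an untested site I would order both. The evidence for glutamine is thin, so I will verify it in our cells.

Before withdrawing glucose, I will measure mutant (M), wild type (W) and empty vector (V), with construct expression matched, and calculate (M − V)/(W − V). I want a value near one within replicate scatter. If background dominates, I will silence endogenous PLD1 and use resistant constructs.

Only then will I compare fed and deprived cells, recording absolute activity and fold change and confirming that AMPK still activates while mutant phosphorylation falls. A catalytically inactive control and the possible mimic S505E will help check my interpretation.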